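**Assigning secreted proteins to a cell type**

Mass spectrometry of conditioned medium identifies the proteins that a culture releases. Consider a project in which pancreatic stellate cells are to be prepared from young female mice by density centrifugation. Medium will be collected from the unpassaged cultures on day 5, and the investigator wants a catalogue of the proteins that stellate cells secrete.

Conditioned medium pools the products of every cell in the dish, and these mouse cultures contain both fibroblasts and mesothelial cells. The spectrometer cannot tell which released a protein. Conventional screening gives no warning, since mesothelium is generally negative for EPCAM and CD45 and shares Fabp4, Pdpn and Pdgfra RNA with fibroblasts.

The source must therefore be controlled before the medium is conditioned. Fresh isolates are iced for 5 minutes and stained with anti-SCA1-PE and anti-F4/80-PECy5. Collecting retinoid-positive, F4/80-negative cells that also carry SCA1 selects against mesothelium. Because sorting may activate the cells, it belongs in the description of the sample.

Composition is then measured on the day the medium is harvested. Parallel chamber slides are fixed, permeabilized and stained for the mesothelial marker GPM6A and the fibroblast marker SCA1, with known mesothelium as a positive control. Each count is divided by the total number of nuclei.

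Medium from unsorted dishes represents a mixed culture. For a stellate cell catalogue, use medium from SCA1-selected cultures and state both harvest-day fractions with the protein list.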